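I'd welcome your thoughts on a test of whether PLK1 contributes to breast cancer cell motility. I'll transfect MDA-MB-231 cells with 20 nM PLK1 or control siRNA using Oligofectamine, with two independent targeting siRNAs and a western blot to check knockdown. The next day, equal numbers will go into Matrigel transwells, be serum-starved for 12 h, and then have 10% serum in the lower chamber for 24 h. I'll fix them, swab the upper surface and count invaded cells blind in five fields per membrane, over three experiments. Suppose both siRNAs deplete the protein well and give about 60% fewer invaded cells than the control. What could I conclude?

The obvious reading is that PLK1 promotes invasion, and agreement between two siRNAs makes an off-target effect unlikely.

However, PLK1 is essential for mitosis. Depleting it well makes dividing MDA-MB-231 cells round up and arrest, and many then die. Your endpoint falls about 60 h after transfection, including 36 h after you equalise cell numbers, which is ample time for this. Serum starvation will not reliably stop these cells cycling, and controls can keep dividing once serum returns. Arrest and death could plausibly produce the entire 60% reduction, and both siRNAs would share that effect.

Measure viable cell number, apoptosis and mitotic index in parallel wells on the same schedule. Normalising to cell number is not enough, because living cells stuck in mitosis do not crawl. Track individual interphase cells by live imaging, or use a few hours of acute PLK1 inhibition in cells held outside mitosis.

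As designed, you could conclude that PLK1 depletion reduces the number of cells recovered beneath the membrane, but not that PLK1 contributes to motility itself.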